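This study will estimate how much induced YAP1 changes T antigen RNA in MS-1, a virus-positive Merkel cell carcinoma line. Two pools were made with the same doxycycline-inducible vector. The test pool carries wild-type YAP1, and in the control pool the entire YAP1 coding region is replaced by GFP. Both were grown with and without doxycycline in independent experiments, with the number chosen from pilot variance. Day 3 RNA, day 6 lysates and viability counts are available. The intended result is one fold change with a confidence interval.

A test-versus-control comparison can exaggerate repression when the control is a TEAD-binding-defective protein such as YAP1 S94A, which keeps its other domains and can raise T antigen. This control pool expresses GFP and no part of YAP1, so that activity cannot occur. We will use the ordinary two-group comparison.

1. We will review viability counts to confirm that RNA was collected before the cultures began to die. Any exclusions will be settled before T antigen values are examined.

2. We will verify induction of YAP1 and GFP, and confirm that the TEAD target CCN1 rises only in the induced YAP1 pool.

3. We will check that primer efficiencies are close to 100% and that the reference transcripts are stable across conditions. After averaging technical wells, we will calculate ΔCt = Ct(T antigen) − Ct(reference) for each sample.

4. For each pool in each experiment, the log2 response will be L = ΔCt(uninduced) − ΔCt(induced).

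5. The effect in each experiment will be W = L(YAP1) − L(GFP). This subtraction removes the response to doxycycline and induction that the pools share.

6. We will test the mean of W against zero with a two-sided t test, counting independent experiments as replicates. Raising 2 to the power of that mean, and of its 95% confidence limits, will give the reported fold change and interval. A decrease of about half is plausible and can miss significance by qPCR, so a wide interval will be described as inconclusive.

7. We will blot the day 6 lysates for large T, normalize for loading, and make the same comparison to see whether protein agrees with RNA.

An interval lying wholly below one will be read as repression by YAP1, at the size estimated. The conclusion will concern the overall effect of YAP1 in this line and will make no claim about TEAD dependence or direct action on viral DNA.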